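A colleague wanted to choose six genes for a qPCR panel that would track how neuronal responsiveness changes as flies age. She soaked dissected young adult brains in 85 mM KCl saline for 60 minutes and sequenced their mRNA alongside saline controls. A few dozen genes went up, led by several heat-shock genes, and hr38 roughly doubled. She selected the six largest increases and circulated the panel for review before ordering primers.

The 60-minute KCl harvest stands out, especially with heat-shock genes leading and hr38 so weak. That interval suits optogenetic or thermogenetic firing, but dissected fly brains induce activity genes more slowly in KCl. Depolarization may well have worked, yet this panel risks tracking how stress responses age. Hold the primer order and repeat with 90 minutes of continuous KCl, immediate lysis and equally timed saline controls. Reselect genes once hr38 clearly exceeds controls and stress genes no longer dominate. Since the peak is uncertain, add a 120-minute sample if tissue permits.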